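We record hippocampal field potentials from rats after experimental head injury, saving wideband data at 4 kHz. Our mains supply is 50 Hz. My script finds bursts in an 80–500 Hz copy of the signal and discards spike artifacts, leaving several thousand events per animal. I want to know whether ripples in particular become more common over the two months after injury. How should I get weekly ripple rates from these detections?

Brief oscillations have broad spectra, so strong bursts centered below 80 Hz can pass even a steep filter, and spike rejection keeps them. They could be a fifth of your detections, although you must measure the share in rats yourself.

Compute each event's spectrum from the unfiltered recording, at the moment its filtered envelope is largest. Find the distinct peak between 60 and 500 Hz. Using the filtered copy, or searching from 80 Hz, would disguise slower bursts as ripples. Count peaks under 80 Hz as gamma, and report their weekly rate separately.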